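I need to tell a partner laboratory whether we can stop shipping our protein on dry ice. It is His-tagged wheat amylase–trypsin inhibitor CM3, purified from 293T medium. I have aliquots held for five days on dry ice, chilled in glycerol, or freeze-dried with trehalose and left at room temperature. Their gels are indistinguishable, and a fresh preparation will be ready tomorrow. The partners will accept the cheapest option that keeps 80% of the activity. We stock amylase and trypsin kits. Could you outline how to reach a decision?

An 80% threshold means something only if fresh protein gives a signal, and your kits may give none. Despite its name, CM3 produced in human cells can be inactive against both α-amylase and trypsin, so every shipping option could appear to fail. Base the decision on α-glucosidase inhibition, the best-supported activity for this subunit and host. The evidence is limited, and these starting conditions need checking with your protein.

1. Exchange all samples into 100 mM phosphate, pH 6.8, and remeasure their concentrations. Glycerol, trehalose, Tris and imidazole can interfere and distort the ranking.
2. Make up yeast α-glucosidase at about 0.1 U/mL in that buffer, adjusting it until rates are linear.
3. Combine 50 µL of enzyme with 50 µL of each CM3 dilution and hold at 37 °C for 10–15 minutes.
4. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. The final substrate concentration should be near or below Km, because an excess can hide competitive inhibition.
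5. Subtract the slopes of enzyme-free wells and calculate I = 1 − (rate with CM3 / rate with matched buffer).
6. Do this with tomorrow's preparation before spending the other samples. Require dose-dependent inhibition, inhibition by acarbose and none from a mock purification. If fresh CM3 does nothing, try another α-glucosidase source and examine folding separately by circular dichroism.
7. Score each option as 100 × IC50(fresh) / IC50(held). If the curves never reach 50%, use 100 × I(held) / I(fresh) at one dose where the response is roughly proportional.

Choose the cheapest option whose replicates stay above 80%. Because your fresh reference is a different batch, confirm the choice with aliquots of that batch. Tell your partners that the figure describes enzyme inhibition and does not establish IgE binding or innate immune activity.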